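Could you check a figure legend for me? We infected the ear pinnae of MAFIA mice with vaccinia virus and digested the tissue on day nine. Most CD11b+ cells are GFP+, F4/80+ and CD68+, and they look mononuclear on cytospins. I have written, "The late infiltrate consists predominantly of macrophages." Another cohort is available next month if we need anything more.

In virus-infected mouse skin, Ly6G+ cells can express the Csf1r reporter, F4/80 and CD68 while looking mononuclear. They lack CX3CR1 reporter expression, so they are probably not monocyte-derived. They can also accumulate after monocytes and dominate by day nine. Everything you describe therefore fits either population.

In the next cohort, add Ly6C and Ly6G, using clone 1A8 because anti-Gr-1 binds both antigens. Gate CD11b+ singlets, excluding CD19+, CD90+ and NK1.1+ cells. Separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells first, then assess your existing markers within each against fluorescence-minus-one controls.

Subtract the Ly6G+ percentage from 100% to get the largest possible monocyte/macrophage share. Include earlier harvests to catch any switch in dominance, and ideally check CX3CR1 in separate reporter mice, since MAFIA already uses GFP.

For now, write "CD11b+ myeloid cells expressing the Csf1r reporter, F4/80 and CD68, with mononuclear morphology." You can change that to "predominantly monocytes/macrophages" if most also prove to be Ly6G−.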